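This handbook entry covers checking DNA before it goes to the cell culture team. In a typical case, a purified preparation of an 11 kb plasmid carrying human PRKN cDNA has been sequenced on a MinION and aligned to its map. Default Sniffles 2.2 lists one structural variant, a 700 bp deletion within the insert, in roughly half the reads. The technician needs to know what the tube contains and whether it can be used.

In whole genomes, one PRKN deletion call can conceal a second, because Sniffles applies a depth filter to events longer than 50 kb. This entire construct is 11 kb, so no deletion in it can reach that filter. Keep the default settings and do the normal plasmid check.

1. View full-length reads across the insert. A consistent junction distinguishes a real deletion from scattered alignment errors.

2. Count deleted and intact molecules. Both forms together indicate a mixed preparation, although the proportions are approximate because library preparation can favour one form.

3. Set the tube aside. A large share of its molecules lack part of the coding sequence, which would confound an expression experiment.

4. Retransform dilute DNA and prepare plasmid from several single colonies, since this usually separates the two forms.

5. Sequence those preparations with the same pipeline. Release one whose read lengths and consensus match the map, because that confirms both its structure and its bases.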